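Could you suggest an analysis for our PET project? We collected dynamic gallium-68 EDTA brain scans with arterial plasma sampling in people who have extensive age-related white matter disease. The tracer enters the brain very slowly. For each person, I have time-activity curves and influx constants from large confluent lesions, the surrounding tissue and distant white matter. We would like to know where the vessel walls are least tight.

With such a slowly crossing tracer, the Patlak influx constant Ki approximates permeability times vascular surface, just as it does in MRI. Ranking regions by Ki mixes the two.

1. Keep each Patlak intercept as an approximate, noisy measure of plasma volume (vp). Use curves from which the blood signal has not been subtracted.
2. Summarise vp by region. MRI groups find conflicting directions in lesions and their rims, so see what your PET data show.
3. Graph Ki against vp, checking for shared ranges and straight, similarly inclined trends.
4. Fit `mmrm(Ki ~ region + us(region | id), data = pet)`, followed by a version with `+ vp`.
5. Publish the two sets of regional differences side by side, with confidence intervals and the vp effect.

The first model compares tracer entry per tissue volume. An excess remaining in the second points towards looser walls, though it is not proof. Losing the excess cannot show that the walls are normal. Where lesion vessels are fewer and broader, plasma volume overstates their relative surface, and the model may correct too much.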